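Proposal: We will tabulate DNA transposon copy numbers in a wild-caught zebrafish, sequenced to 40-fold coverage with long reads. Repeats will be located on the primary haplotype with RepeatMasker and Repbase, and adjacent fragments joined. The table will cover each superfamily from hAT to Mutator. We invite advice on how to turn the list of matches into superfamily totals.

Review: That conversion needs evidence that matching does not supply, namely that each reference is what it claims to be. Wherever many observations take their identity from one standard, a mistake in the standard shifts them all together.

Your standards are the library consensuses. Those labelled Mutator in zebrafish have lacked transposase support, so simply summing by label could credit the superfamily with thousands of unsubstantiated copies, however well you join fragments.

Please verify each family's catalytic domain before adding its hits to a total. Translate the consensus in all six frames, compare it with trusted transposases from several superfamilies, and profile-align it to curated DDE domains. Look for all three catalytic residues within their conserved blocks. Inverted repeats or a zinc finger alone are insufficient. Give validated and unconfirmed insertions separate columns, and enter "none confirmed" for Mutator if no family passes.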